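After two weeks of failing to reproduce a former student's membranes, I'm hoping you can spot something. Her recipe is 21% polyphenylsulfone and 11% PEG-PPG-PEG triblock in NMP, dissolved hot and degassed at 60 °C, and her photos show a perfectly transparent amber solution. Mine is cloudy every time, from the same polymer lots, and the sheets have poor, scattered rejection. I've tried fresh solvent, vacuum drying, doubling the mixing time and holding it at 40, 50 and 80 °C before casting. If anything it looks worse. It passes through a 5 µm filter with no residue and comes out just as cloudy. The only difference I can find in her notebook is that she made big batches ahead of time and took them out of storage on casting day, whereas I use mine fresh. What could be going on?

My best bet is that she stored her batches in a freezer. PPSU with this type of triblock in NMP separates on heating, and at your loadings it is probably two-phase even at room temperature, so no warm hold will clear it. Chilling remixes it, and separation is then slow enough to resume that you can cast it clear at room temperature. Liquid droplets would also pass through or re-form after the filter, and casting a separated dope would explain the scattered rejection.

To check, split a cloudy batch into three sealed vials. Leave one at room temperature, one in the fridge and one in a freezer at about −16 °C, where it may gel harmlessly. Try overnight, then give them a few hours to reach 20 to 25 °C without heating. The time needed is uncertain and the fridge may not be cold enough, so chill for longer if haze remains. If you can reach her, ask where she stored hers and for how long.

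If that works, dissolve and degas as before, cool, gently remix any layers and chill last. Keep the bottle sealed against condensation until it is back at room temperature, and check that it is clear and flows without lumps. Cast promptly with the plate and knife at room temperature, and don't warm the dope to thin it or remove bubbles. It is only metastable, so watch a spare vial for returning haze to learn your working time.

If chilling doesn't clear it, the next suspect is water, which narrows the one-phase region. Your drying makes this less likely, but the triblock is easy to overlook, so dry it separately under vacuum and check it and the NMP by Karl Fischer. Fine bubbles are a distant third, and would clear from the bottom up on standing or show as dark-rimmed circles under a microscope.

Failing that, make small batches with 7, 8 and 9% triblock and use the highest that stays clear at casting temperature, rechecking flux and rejection because the pore structure will shift.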